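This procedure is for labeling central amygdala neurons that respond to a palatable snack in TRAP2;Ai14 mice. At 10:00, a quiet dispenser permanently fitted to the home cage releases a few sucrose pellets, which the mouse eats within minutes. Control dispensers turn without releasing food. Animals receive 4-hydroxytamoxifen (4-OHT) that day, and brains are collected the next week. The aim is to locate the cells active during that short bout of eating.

A wait of several hours before 4-OHT is useful when delivering a stimulus activates the target region and the stimulus outlasts that disturbance, as with injected formalin. Here the pellets arrive without anyone touching the mouse, and the response of interest is brief. There is no delivery injection to wait out, so use ordinary early dosing.

1. Accustom mice to handling, the dispenser and the pellets over five days, so that novelty contributes little. House them singly from three days before labeling through the following day to limit social stimulation.
2. Make 4-OHT that morning at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80. Keep the vehicle consistent, because oil changes the time course of exposure.
3. Confirm by video that each mouse eats, since entering the room could disturb it.
4. Give 50 mg/kg intraperitoneally at about 11:00, while CreER induced by the snack is available. Waiting until afternoon would risk losing these cells. Inject awake animals, because general anesthesia activates central amygdala neurons.
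5. Dose the empty-dispenser controls at the same time. The 4-OHT injection is common to both groups, so these mice show the background it contributes.
6. Score hemispheres and subdivisions separately at matched rostrocaudal levels, because pooling can hide a local response.
7. Divide each animal's target density by its primary visual cortex density to allow for differences in overall labeling. First verify that the snack does not shift that reference.
8. Compare fed and control groups using one value per mouse for each region, because sections from one brain are not independent.

If the groups separate poorly, check pellet consumption, drug preparation and room disturbances first.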